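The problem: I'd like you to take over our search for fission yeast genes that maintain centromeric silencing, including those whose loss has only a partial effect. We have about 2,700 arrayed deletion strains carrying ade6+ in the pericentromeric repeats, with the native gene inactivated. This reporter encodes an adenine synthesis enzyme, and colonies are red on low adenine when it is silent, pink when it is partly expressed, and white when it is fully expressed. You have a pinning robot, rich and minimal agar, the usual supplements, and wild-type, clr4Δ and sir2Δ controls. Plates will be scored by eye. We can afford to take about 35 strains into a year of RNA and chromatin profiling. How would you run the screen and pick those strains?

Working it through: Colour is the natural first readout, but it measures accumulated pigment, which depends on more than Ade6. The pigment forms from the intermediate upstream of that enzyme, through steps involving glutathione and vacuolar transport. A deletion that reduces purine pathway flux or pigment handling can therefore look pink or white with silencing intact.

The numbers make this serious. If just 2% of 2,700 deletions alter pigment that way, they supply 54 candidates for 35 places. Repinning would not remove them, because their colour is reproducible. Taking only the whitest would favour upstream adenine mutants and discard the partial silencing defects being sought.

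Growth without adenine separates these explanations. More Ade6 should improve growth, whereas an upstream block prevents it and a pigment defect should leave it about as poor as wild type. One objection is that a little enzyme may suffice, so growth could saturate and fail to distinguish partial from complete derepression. Saturation would not lose those strains, however, because partial and complete defects are both wanted and both would outgrow wild type. Using colour to grade them would bring the pigment problem back, especially among pinks, where any modest metabolic change can mimic a modest loss of silencing. The more important boundary is between partial derepression and leaky wild-type growth. Light inocula should limit growth on carried-over adenine, and sir2Δ provides a mild defect against which to set the reading time.

The whole library should therefore be pinned lightly in quadruplicate onto minimal agar without adenine, with other required supplements present and all three controls included. A matching plate with adenine will identify strains that are simply sick. Once sir2Δ is clearly ahead of wild type, colony size can be scored by eye as strong, intermediate, marginal or wild type.

The roughly 35 places should go to reproducible strong and intermediate growers, with the intermediate class supplying the likely partial defects. Colour on low adenine can be noted alongside, but no strain needs to be pale to qualify, and no places should be set aside for pink ones. Very weak defects may still be missed, but this list is likely to be considerably richer in silencing genes than one graded by shade.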